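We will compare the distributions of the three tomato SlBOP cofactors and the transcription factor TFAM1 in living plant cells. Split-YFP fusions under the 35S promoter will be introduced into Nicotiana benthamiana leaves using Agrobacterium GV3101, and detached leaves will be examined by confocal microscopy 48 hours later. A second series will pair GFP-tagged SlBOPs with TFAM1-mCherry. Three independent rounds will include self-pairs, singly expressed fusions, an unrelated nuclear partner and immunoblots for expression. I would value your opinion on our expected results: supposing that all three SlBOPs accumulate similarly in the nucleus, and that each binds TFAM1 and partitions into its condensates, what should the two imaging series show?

I start with what each series reports. Split YFP lights up only where partners have come together, whereas GFP and mCherry show each protein's whole population, bound or free.

My first concern is that reconstituted YFP is essentially irreversible, so it could trap transient contacts and exaggerate puncta, especially under 35S expression. To mislead me about location, though, it would have to create bodies that the proteins otherwise never occupy. Here partitioning is assumed, and the GFP/mCherry series checks it without complementation, while the unrelated partner gauges background. Trapping might change brightness or size, but I doubt it would change the pattern.

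I also wonder whether the SlBOPs could form bodies of their own, since BTB proteins can self-associate. That would confuse recruitment only if I couldn't see their distributions without TFAM1, and the single fusions and self-pairs show me exactly that.

So I would expect all three SlBOP–TFAM1 pairs to give punctate nuclear YFP, possibly over a weaker diffuse signal, with little from the unrelated partner. In the second series, each GFP-SlBOP should be enriched in the TFAM1-mCherry nuclear puncta, giving overlapping spots and coincident line-scan peaks. Unbound SlBOP may remain visible in the nucleoplasm or cytoplasm. TFAM1 alone and its self-pair should also show puncta if it condenses independently, while your assumptions leave the SlBOP-only patterns open. The three cofactors should look broadly alike with TFAM1, though I wouldn't read similar YFP brightness as equal affinity.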